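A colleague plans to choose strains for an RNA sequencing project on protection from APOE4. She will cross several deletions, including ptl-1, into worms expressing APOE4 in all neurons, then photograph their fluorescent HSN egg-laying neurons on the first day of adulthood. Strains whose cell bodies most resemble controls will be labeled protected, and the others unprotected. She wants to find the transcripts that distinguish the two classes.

The gene list will depend on those labels, and this plan could assign them wrongly. Loss of ptl-1 partly relieves APOE4-induced bagging, or internal hatching, yet by itself makes the soma look enlarged and dim. A protected strain could therefore be sequenced as unprotected.

She should include controls, APOE4 alone and each deletion alone, sterilize all imaging groups, and wait until adult day 3. Proximal axon bends, though they resemble guidance errors, increase with age and show little excess on day 1. In about 80–100 side-lying worms per genotype, she should blindly count extra turns near 90°, atypical stretches near 45° and anterior hooks, then compare abnormal fractions by chi-squared test.

Blebbing, beading and missing processes or cells deserve a separate score, since they track bagging with modifiers such as APP. Dim fluorescence can mimic loss, so absences need independent confirmation.

Axon path is not established for her other deletions. She should measure bagging in fertile animals of every genotype, and assign sequencing classes using only scores that agree with that ranking, deletion-only strains included.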